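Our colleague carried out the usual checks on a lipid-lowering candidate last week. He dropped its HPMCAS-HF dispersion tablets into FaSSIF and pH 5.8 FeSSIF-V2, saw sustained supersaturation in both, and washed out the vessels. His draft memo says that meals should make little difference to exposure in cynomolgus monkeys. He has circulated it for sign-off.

The conclusion is premature. Intestinal pH in fed monkeys reportedly extends down to about 5, where this polymer barely dissolves and drug can crystallize within it.

He should repeat the fed test at pH 5.0, 5.5, 5.8 and 6.0 beside a crystalline control, saving the solids for diffraction. If the dispersion manages only crystalline solubility at 5.0–5.5 and leaves crystals, while the control is steady across pH, the memo should warn of reduced, much later exposure. That link is only lightly established, so a 48-hour fed/fasted crossover should follow.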